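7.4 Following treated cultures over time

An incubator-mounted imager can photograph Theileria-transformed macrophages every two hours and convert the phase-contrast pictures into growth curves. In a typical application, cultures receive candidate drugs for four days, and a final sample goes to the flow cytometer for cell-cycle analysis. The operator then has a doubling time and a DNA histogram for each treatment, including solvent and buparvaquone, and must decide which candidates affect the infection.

Both instruments describe the host, and frequent sampling does not change that. Doubling time and cell-cycle profile can remain normal for days even when a drug has cut parasite load roughly as much as buparvaquone. Conversely, a flattened curve may reflect simple toxicity. No candidate can be declared inactive until its parasites have been measured.

Set up a companion plate containing every treatment, with solvent and 50 ng/mL buparvaquone as controls. Fix it at 48 hours and label it with DAPI and a parasite nuclear marker, such as H3K18me1. Count host cells, then parasite nuclei in at least 50 cells per treatment, and perform the experiment three times. Calculate:

Parasite reduction = 1 − (nuclei per treated cell / nuclei per solvent control cell)

A reduction exceeding three standard deviations of the solvent controls identifies a hit, whatever the curve looks like. The growth data then help to classify it. Normal growth indicates a host-sparing compound, whereas slowed growth requires a toxicity test in uninfected cells. Host sparing does not identify the target, since a drug may act through a host process such as autophagy.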